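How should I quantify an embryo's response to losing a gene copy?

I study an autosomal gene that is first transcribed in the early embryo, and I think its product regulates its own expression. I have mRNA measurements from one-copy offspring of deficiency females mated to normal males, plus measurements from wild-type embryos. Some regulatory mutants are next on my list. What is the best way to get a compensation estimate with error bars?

Most people would divide the one-copy mean by the wild-type mean, but your groups differ in maternal genotype as well as copy number. A mother heterozygous for a multigene deficiency may provision her eggs differently, which can raise the expression of a gene transcribed only in the zygote. Partial compensation may then appear complete. Adding embryos merely tightens the error bars around the biased value.

1. Look up the other genes in the deleted interval, paying attention to maternal functions.
2. Mate deficiency males to females of the same genotype as the mothers of your two-copy controls. This is the essential change, and it supplies your main estimate.
3. In parallel, mate deficiency females to normal males to measure the parental effect. Do both crosses for your key mutants too. Using one direction throughout helps you compare genotypes, but every ratio may still be biased.
4. For each direction, compute R = mean one-copy signal / mean two-copy signal. Compensation is 2R − 1, so 0.5 means none and 1 means full recovery. Resample embryos with replacement within each group to get intervals for each R and their difference.
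5. If the directions agree closely enough for your question, the choice matters little. If they do not, publish both and draw conclusions from the maternally matched comparison.

An allele that makes mRNA but no functional protein is a useful assay check, since it should give R near 0.5 if compensation requires feedback. However, it can pass even when a maternal effect is present. Two-copy siblings also offer only partial protection, because they cancel the effect only if it scales both classes equally.

The evidence for this bias rests on one gene and one deficiency. The maternal factor is unidentified, and the balancer may contribute. Your deficiency could raise expression, lower it or do nothing, so measure its effect instead of borrowing a correction.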